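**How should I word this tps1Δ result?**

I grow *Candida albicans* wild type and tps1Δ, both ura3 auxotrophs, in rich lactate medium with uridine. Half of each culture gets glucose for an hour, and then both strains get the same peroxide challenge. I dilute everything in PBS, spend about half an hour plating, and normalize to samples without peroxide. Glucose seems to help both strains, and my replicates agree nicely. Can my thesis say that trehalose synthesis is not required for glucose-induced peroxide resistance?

**Accepted answer**

That claim is unsafe, because your dilutions may be killing the mutant. Lactate-grown tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock, and yours wait longer than that.

Call the fraction that survives dilution d. Your normalized value equals true survival × d(with peroxide) / d(without peroxide). It is correct only if those fractions match, and either injury or glucose could change them. Replicates handled alike share the bias, so their agreement cannot reassure you.

I would repeat the experiment this way.

1. Switch to prototrophic strains with matched markers. Trehalose is made from UDP-glucose, which makes a uridine requirement an unwelcome complication.
2. Dilute each strain into PBS, fresh medium and 1 M sorbitol. Wait your full half hour, plate, and divide each count by the count from medium. Do this for glucose-treated and peroxide-treated cells too, watching for losses that vary by strain or treatment.
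3. Unless it recovers cells poorly, use sterile 1 M sorbitol for every quench, wash and dilution of both strains. At 10⁷ cells/ml, four serial transfers of 100 µl into 900 µl give roughly 100 colonies from 100 µl. Plate promptly, adding earlier tubes for challenged samples.
4. Find a peroxide dose for each strain. The mutant needs less, at a level where you could see survival rise or fall. Keep that dose the same with and without glucose.
5. Assay trehalose before and after peroxide. In exponential wild-type cells, glucose alone may leave it undetectable, with the extra accumulation emerging only under stress.

Be ready for the opposite conclusion. With sorbitol, prototrophs and gentler doses, expect glucose to protect the wild type while failing to protect, or even harming, the mutant. The evidence is limited and does not separate those three changes, so use step 2 to learn what PBS does in your hands.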